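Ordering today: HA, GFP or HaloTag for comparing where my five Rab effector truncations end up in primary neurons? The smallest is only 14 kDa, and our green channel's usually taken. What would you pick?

I'd pick HaloTag with a far-red ligand such as JF646, so you can measure each truncation's share on the organelle live. Fixing and permeabilizing for HA can wash out cytosolic protein, making poor targeting look normal, or erase real targeting. This varies by protein, so compare yours live and fixed.

Put the tag on the same end of all five, away from the Rab-binding region, with a short flexible linker, and order matching full-length and tag-only controls. Use a modest promoter such as synapsin and compare similarly dim cells, since excess protein masks targeting. The smallest fragment may enter the nucleus simply by diffusion.

HaloTag (33 kDa) dwarfs your 14 kDa fragment, so if that one behaves oddly, move the tag or cross-check with HA (about 1 kDa).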